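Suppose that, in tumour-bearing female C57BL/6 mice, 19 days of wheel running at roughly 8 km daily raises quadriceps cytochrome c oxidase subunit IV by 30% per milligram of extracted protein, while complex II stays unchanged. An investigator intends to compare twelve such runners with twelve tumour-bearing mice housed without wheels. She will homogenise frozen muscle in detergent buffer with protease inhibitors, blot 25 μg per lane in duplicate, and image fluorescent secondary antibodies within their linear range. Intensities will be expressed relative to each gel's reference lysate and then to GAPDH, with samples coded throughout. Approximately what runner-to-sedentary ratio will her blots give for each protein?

Each measured ratio equals the true ratio divided by the runner-to-sedentary ratio for GAPDH, since the reference lysate only corrects differences between gels. The main question is therefore whether running changes this glycolytic enzyme. GAPDH would have to rise by 30% to erase the subunit IV increase, or fall by about 17% to create a 20% increase in complex II. Nineteen days of voluntary running mainly affects oxidative capacity, and the largely fast-twitch quadriceps should retain its abundant glycolytic enzymes. Both groups also carry tumours. A drift of roughly 5% is more plausible, giving 1.24 to 1.37 for subunit IV and leaving the interpretation intact. A total-protein stain would readily confirm this.

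Handling could matter if it selectively lost membrane proteins from one group. Freezing and detergent disrupt mitochondria, but a denaturing blot needs only their subunits, which the inhibitors protect. The stated increase is already per milligram of extracted protein, and proportional losses during denaturation or transfer should cancel between groups. Saturation of the abundant GAPDH signal is addressed by working within the linear range.

Her blots should give runner-to-sedentary ratios of approximately 1.3 for cytochrome c oxidase subunit IV and 1.0 for complex II.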